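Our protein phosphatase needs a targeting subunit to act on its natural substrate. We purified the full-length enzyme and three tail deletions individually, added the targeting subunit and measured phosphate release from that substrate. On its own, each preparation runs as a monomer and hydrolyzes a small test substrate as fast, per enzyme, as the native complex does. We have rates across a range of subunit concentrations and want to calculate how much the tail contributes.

Each measured rate is the product of four terms: v = E × f × θ × k. Here E is total enzyme, f is its functional fraction, θ is the fraction carrying the partner and k is the rate per working complex.

Mixing can mislead when the partner doubles as a chaperone, so that a deletion made alone loses f even though it still binds. The deletions must then be co-expressed with the partner. Here, however, every construct made alone is monomeric and fully active on the small substrate. These enzymes reach working condition unaided, so f cancels between constructs and the mixing data can be used directly.

Fit each titration to a binding curve, allowing for depletion of free subunit if binding is tight. At the plateau θ approaches one, which gives k(deletion)/k(full) = (v/E for the deletion)/(v/E for full length), at the same substrate concentration and after subtracting background.

A ratio near one means that the removed stretch is dispensable in this assay. A lower plateau means that it helps the complex act on the natural substrate. A curve shifted toward higher subunit concentrations indicates weaker binding.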